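On first reading, I took one fertile maize plant without a candidate mutation as proof that the candidate couldn't be what restores pollen fertility. Wrong: new restoring mutations arise in other genes, and crosses select for them because only restored pollen works. Demanding the candidate in every fertile descendant can eliminate the right gene. More generally, a requirement that sounds logically necessary can be one that real cases fail.

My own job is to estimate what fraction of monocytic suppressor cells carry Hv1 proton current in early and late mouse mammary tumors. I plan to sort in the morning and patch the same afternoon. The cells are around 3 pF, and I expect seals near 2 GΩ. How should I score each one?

I need a yes-or-no rule for very small objects, and any hallmark that they can't display will turn positives into negatives. My equivalent of perfect inheritance would be insisting that tail currents reverse near the proton equilibrium potential. With currents often under 100 pA, leak drags that reversal toward zero. Adding an amplitude floor would probably deepen the undercount at both stages.

Maize geneticists can allow a few exceptions, but my error is systematic, so I need different evidence. These cells also seem to stand repeated long steps badly. I'll use two-second ramps from −60 to +150 mV, subtract each sweep's own leak line, fitted from −60 to −30 mV, and read near +145 mV. With pH 6.2 inside, a positive cell must show current clearly above subtraction error that shrinks reversibly as the bath goes from pH 7.4 to 5.7. I'll confirm with 200 µM ClGBI, applied last, expecting about three-quarters block.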